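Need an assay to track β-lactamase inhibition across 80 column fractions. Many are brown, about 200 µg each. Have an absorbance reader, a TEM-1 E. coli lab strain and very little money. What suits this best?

I'd use a kinetic nitrocefin assay in 96-well plates, with crude TEM-1 from your strain. Measuring rates cancels the constant brown background, and each test takes only a few micrograms. Nitrocefin is the one real purchase, and 5 mg covers roughly 900 wells at 100 µM in 100 µL.

Grow 50 mL of culture overnight with ampicillin, wash the cells, and sonicate or lyse them with lysozyme and freeze-thawing in 5 mL of 50 mM phosphate, pH 7. Spin and freeze the supernatant in aliquots. Dilute it in buffer containing 0.1 mg/mL BSA until it gives a linear rise of about 0.03 to 0.05 absorbance units per minute at 490 nm.

Dissolve each fraction in 40 µL DMSO, or water for polar fractions. Add 2 µL to 88 µL of diluted enzyme, wait 10 to 15 minutes to catch slow inhibitors, then add 10 µL of 1 mM nitrocefin, freshly diluted from a DMSO stock kept frozen and dark. Read every 30 seconds for 5 to 10 minutes and compare initial slopes with solvent controls. This tests each fraction at 100 µg/mL, and duplicates use only a tenth of it. All 80 fit on one plate, leaving 16 wells for solvent, no-enzyme and clavulanate controls, plus the material you loaded on the column.

Brown fractions often inhibit nonspecifically, so include 0.01% Triton X-100 to suppress aggregates, and retest hits in threefold dilutions with their own no-enzyme blanks. Dilute any that start above about 1.5 absorbance units. A peak of activity across neighbouring fractions is encouraging, whereas activity that simply follows the colour deserves suspicion.

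If nitrocefin is too expensive, use penicillin G with starch-iodine detection, which costs pennies but needs blanks for fractions that bleach iodine themselves. For hopelessly dark fractions, or to confirm activity in cells, spot 20 µg on lawns of your strain with and without sub-MIC ampicillin, though this will miss weaker inhibitors.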